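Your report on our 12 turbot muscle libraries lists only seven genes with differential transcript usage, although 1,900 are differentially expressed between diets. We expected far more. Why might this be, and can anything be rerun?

The likeliest reason is that transcript usage takes much more data to detect than gene expression. All of a gene's reads inform its expression, but only a fraction distinguish its isoforms. Seven may also be close to the truth, since diet can change expression widely with little switching. The analysis can be rerun from the existing reads, and I'd check these possibilities in order:

1. Effective depth may be low. Myosin, actin and a few other transcripts take a large share of muscle reads, and usage testing generally benefits from 40 to 60 million read pairs per library. If most genes have low counts or uncertain isoform estimates, requantifying with Salmon using 30 Gibbs samples and testing with Swish handles that uncertainty, though only more sequencing adds information.

2. The turbot annotation may lack the relevant isoforms. Genes with one annotated transcript can be differentially expressed but cannot be tested for usage. The fix is to assemble all 12 libraries with StringTie, merge with the reference and requantify.

3. Filtering may have been too strict. Requiring a transcript in all 12 samples removes the clearest switches. Assuming six fish per diet, reasonable settings are 10 counts and 5 to 10% of the gene's expression in at least six samples.

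4. Variation between samples may mask the effect. Differing proportions of red and white muscle, RNA degradation or tank effects are candidates. A PCA of isoform proportions and gene body coverage plots would show whether a covariate or exclusion is justified.

The quickest diagnostic is to count the expressed genes with at least two transcripts before and after filtering. Few beforehand points to annotation, a steep drop points to filters or depth, and several thousand remaining points to noise or little real switching.

I'd also run LeafCutter, which tests splice junctions without relying on transcript models. If it finds little despite good coverage, it is reasonable to report that these diets mainly affect gene expression.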